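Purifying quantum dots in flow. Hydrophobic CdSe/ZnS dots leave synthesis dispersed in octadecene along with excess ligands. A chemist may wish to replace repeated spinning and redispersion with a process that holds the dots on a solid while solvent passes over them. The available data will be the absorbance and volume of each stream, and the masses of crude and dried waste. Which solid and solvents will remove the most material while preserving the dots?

Making a particle insoluble is different from making it stick. Ethanol precipitates these dots, yet on visual evidence the agglomerates do not adhere to flat slides. Whether a packed bed would retain them has not been settled.

Methanol leaves the oil as a separate phase, and dots loaded with it stay on silanized nonporous glass beads. The reason may be that dot-bearing oil wets the beads, although physical trapping by the bed and frits could contribute.

Begin by mixing a little crude with beads and methanol, looking for a coating on the beads. Then condition and load a small column with methanol. Taking one elution volume as that which clears 99.5% of a dye pulse, wash with two of methanol and half of one of ethanol, and release the dots with hexane. Track them by first-exciton absorbance multiplied by dilution and volume.

About 80% of the dots are recovered and about 80% of the crude's mass is removed, with fluorescence largely intact. These figures apply to one formulation with 19% oleylamine. For another, adopt the sequence if the small column retains the dots, and otherwise change solvent or coating, or continue centrifuging.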